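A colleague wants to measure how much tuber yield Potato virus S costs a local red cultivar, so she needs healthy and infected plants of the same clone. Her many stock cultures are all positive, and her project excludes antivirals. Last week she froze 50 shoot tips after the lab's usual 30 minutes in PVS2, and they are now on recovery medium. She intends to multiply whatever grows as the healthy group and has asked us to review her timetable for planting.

The timetable depends on a healthy group that this batch is unlikely to supply. An exposure chosen for good recovery probably protects infected cells close to the meristem, so she could end up comparing two infected groups and concluding that the virus costs nothing.

She should repeat the freezing with PVS2 exposure so long that only about 3–5% of tips regrow. Cutting the time also depresses regrowth, but should not be expected to remove the virus. Neither should a moderate increase, or a long soak without freezing. Severe solution stress and freezing may together kill the last infected cells, although that explanation is unproven.

1. Excise 1 mm apical tips and give them 24 hours in 0.3 M sucrose, followed by 16 hours in 0.7 M.
2. Divide a pilot batch among 120, 135 and 150 minutes in PVS2 at 22°C. Close spacing matters because regrowth can collapse within 15 minutes.
3. Freeze the tips on foil in liquid nitrogen for one hour. Thaw them in 1.2 M sucrose prewarmed to 40°C, and leave them for 20 minutes at room temperature.
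4. Hold them overnight on 0.6 M sucrose, then move them to recovery medium and keep them dark for a week.
5. Choose the time that leaves a few percent forming organized shoots. Many more will stay alive without ever making a plant.
6. Size the main batch as ln(0.05)/ln(1−y) for a 95% chance of at least one clean plant, where y is the regrowth fraction times the clean fraction. Assuming 0.04 times one third gives about 225 tips, and she should exceed that.
7. Test each regenerant by RT-qPCR after three months, and retest negatives after three months in the greenhouse.

The time and regrowth target rest on very little evidence. She should set a planting date only once she has a twice-negative plant to multiply.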